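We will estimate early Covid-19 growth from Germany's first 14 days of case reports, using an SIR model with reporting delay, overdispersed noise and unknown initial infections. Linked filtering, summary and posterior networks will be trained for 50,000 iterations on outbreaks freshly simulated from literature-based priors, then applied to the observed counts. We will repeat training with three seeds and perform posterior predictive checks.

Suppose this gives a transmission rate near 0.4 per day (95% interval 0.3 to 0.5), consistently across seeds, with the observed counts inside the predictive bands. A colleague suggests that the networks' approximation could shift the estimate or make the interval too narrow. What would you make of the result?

The colleague is right that the posterior is approximate, so the question is whether the error could be appreciable against an interval of about ±0.1 per day. That would be most likely with too little training, a very complicated posterior, or observations unlike anything simulated.

None of these looks likely here. The model has few parameters, and 14 days of roughly exponential growth are easy to summarise. Fresh simulations at each of 50,000 iterations leave no fixed training set to overfit. The usual training loss also heavily penalises giving low probability to the true parameters, so information lost by the summary networks tends to widen the posterior. Agreement across seeds argues against erratic optimisation, and the predictive checks indicate that the model can reproduce the German counts. These checks do not prove exact calibration, which could be documented cheaply through coverage on new simulations.

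The numbers also make sense. With a recovery rate of roughly 0.1 to 0.15 per day, transmission of 0.4 implies doubling every two to three days, as expected for early unchecked spread. The interval is wide enough to accommodate both slope uncertainty and a plausible spread of recovery rates. A shift of 0.01 or 0.02 would change no conclusion.

I would accept the result and report an early transmission rate of about 0.4 per day, with a 95% interval of 0.3 to 0.5, under the stated model and priors.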